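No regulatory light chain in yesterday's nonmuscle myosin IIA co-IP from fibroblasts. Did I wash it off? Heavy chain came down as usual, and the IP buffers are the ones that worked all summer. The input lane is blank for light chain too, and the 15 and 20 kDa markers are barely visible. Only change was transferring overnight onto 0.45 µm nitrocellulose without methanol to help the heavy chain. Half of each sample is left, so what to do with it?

You almost certainly transferred it straight through the membrane. IP washes can't explain a blank input, and the faint 15 and 20 kDa markers point to the same loss. The light chain is only about 20 kDa, and a long transfer, large pores and no methanol all work against retaining it.

I'd rerun the remaining samples like this:

1. Use a 4 to 20% gradient gel, stopping before the dye front runs off. Include a lysate that worked this summer, if you have one.
2. Cut the gel at about 50 to 75 kDa so you can transfer the two chains separately.
3. Transfer the bottom onto 0.2 µm PVDF (prewetted in methanol) or nitrocellulose, in Tris-glycine with 20% methanol and no SDS, at 100 V for 45 to 60 minutes in the cold.
4. Transfer the top as you did yesterday, since that worked for the heavy chain.
5. Check the small markers and stain with Ponceau before blocking.

Your summer transfer conditions are also fine if they gave you enough heavy chain. Either way, try spare lysate first, with a second membrane behind the first to catch anything passing through. Only if the light chain returns in the input but stays missing from the IP would I revisit the washes.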